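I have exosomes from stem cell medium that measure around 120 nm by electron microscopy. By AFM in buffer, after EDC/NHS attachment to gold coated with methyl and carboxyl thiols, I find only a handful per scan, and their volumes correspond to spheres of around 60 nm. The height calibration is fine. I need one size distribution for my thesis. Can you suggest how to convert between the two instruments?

Do not apply a conversion factor. You have already allowed for flattening by using volume, so the shortfall and nearly empty scans point toward exosomes rupturing or binding selectively. Rescaling would only disguise that.

Remount the same stock on cleaved mica: use 0.01% poly-L-lysine, 0.2% glutaraldehyde, and finally exosomes in amine-free buffer, each for half an hour with PBS washes afterward. The polycation sounds harsher, but this preparation tends to preserve height and improve capture. It has had little comparative testing, so accept the new distribution only if it approaches your electron microscopy sizes.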